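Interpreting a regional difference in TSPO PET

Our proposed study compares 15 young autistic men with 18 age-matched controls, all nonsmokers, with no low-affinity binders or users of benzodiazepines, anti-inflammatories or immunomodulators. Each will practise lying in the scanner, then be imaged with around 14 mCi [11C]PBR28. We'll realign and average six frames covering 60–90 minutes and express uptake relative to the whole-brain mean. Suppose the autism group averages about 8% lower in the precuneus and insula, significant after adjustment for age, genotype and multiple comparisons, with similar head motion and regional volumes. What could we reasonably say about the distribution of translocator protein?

The scanner responds to carbon-11 wherever it sits, including tracer bound to translocator protein (TSPO), free and nonspecifically bound tracer, blood activity and labelled metabolites. If TSPO were distributed identically in both groups, their normalized maps should nearly coincide unless another component differed regionally. Blood occupies only roughly 5% of brain volume, and differences in dose or metabolism largely cancel in the ratio. Perfusion could contribute, but late uptake is much less sensitive to delivery than early uptake, so a substantial regional flow difference would be needed. Similar motion and volumes also make differential blurring unlikely.

A single scan might be unrepresentative. However, normalization removes much of the global fluctuation between sessions. Assuming roughly 5% residual session noise per person, its contribution to the standard error between groups of 15 and 18 is about 1.7%, well below 8%. That noise is also already part of the scatter against which significance was tested. A misleading result would more plausibly require a systematic difference in scanning state, which the practice sessions and exclusions help limit.

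The denominator sets the remaining boundary. A whole-brain mean about 9% higher, with unchanged precuneus and insula uptake, would produce the same ratios. This prevents an absolute claim, although it would still represent a different distribution.

The reasonable reading is that these autistic men have lower relative uptake in the precuneus and insula, consistent with an altered TSPO distribution with proportionally less available in those regions. It does not establish lower absolute density, the cell type responsible, or reduced inflammation.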